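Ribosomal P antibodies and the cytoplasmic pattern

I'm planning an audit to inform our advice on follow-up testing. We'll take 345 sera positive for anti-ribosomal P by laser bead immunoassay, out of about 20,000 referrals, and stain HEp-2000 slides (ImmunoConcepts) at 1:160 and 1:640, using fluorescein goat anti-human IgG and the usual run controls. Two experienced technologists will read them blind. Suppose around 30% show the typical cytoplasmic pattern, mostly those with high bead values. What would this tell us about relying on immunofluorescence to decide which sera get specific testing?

It would tell you that immunofluorescence is a poor gatekeeper for anti-ribosomal P testing. Only about 105 of your 345 sera would show the typical pattern, so requiring it would exclude about 240 bead-positive samples. With that many sera, the 30% estimate is good to roughly five percentage points either way.

Could the slides be responsible? Fixation and permeabilisation vary among manufacturers and affect cytoplasmic staining, so another brand might give a somewhat different percentage. To change your advice, though, it would have to raise detection from 30% to something like 90%. That is unlikely. Staining by the high-value sera shows that the antigen is present and accessible on your slides, and losing the weaker sera is what you would expect when diffuse cytoplasmic fluorescence must be recognised by eye at 1:160, often alongside other autoantibody patterns. Better preservation might recover some borderline samples, but hardly the great majority of those missed. Your advice also applies first to the slides you actually use.

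The straightforward reading holds. Report the figure as about 30% of bead-positive sera on HEp-2000 at these dilutions, and advise that a typical cytoplasmic pattern should prompt specific testing, while its absence does not exclude the antibody. When there is a clinical reason to look for anti-ribosomal P, such as suspected lupus, clinicians should request the specific assay whatever the immunofluorescence shows.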